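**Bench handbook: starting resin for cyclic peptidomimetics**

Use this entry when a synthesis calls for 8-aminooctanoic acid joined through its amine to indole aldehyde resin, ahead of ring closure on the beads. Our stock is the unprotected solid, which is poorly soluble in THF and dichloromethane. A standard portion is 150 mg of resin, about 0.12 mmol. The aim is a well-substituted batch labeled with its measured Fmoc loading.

1. Dissolve 20 equivalents of amino acid in 7.5 mL of glacial acetic acid. At this excess, attachment proceeds despite protonation.
2. Add the solution to the resin and **5 g of 3 Å molecular sieve beads** in 5 mL of anhydrous methanol. Trimethyl orthoformate looks the natural dehydrant in acid but delivers only about one third as much loading.
3. Shake horizontally for 18 hours at 37 °C to form the imine.
4. Pour the suspension off the sieves before reducing. Rinse them with the same supernatant to recover trapped resin.
5. Add NaBH3CN (30 equivalents) in anhydrous methanol (2.5 mL) and stir for 18 hours at room temperature to make the linkage permanent. Hydrogen evolves and HCN can form, so vent in the hood and use the cyanide waste container.
6. Wash with methanol and dry to constant weight, since dust and solvent depress apparent loading.
7. Protect with Fmoc-OSu (3 equivalents) and DIPEA (9 equivalents) in DMF for 2 hours, then wash, dry and assay. Test every batch, because evidence for the sieve advantage is limited.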